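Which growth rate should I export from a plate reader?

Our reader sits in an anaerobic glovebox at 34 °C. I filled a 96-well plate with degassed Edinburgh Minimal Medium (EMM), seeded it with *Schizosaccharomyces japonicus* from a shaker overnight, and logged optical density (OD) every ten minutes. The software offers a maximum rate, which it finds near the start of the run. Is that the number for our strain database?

Exporting that maximum could label growth on stored, air-made lipids as anaerobic growth. Even *S. pombe*, which requires oxygen, divides a few times after transfer, in wells as in flasks.

*S. japonicus* really can continue without added sterols, because hopanoids stand in for them. In EMM at 37 °C it can get close to its aerobic rate. Reports on EMM are inconsistent across labs, though, and the reason has not been identified, so verify it in your reader at 34 °C.

Prepare overnights in EMM and yeast extract with supplements (YES). Give each a glovebox passage in the same deoxygenated medium, through to the end of exponential growth, and seed a new plate from those. Add similarly passaged *S. pombe* wells, where persistent growth suggests oxygen contamination, and run a duplicate plate in air.

If anaerobic EMM wells grow steadily, record the exponential slope of blank-corrected ln(OD) against time. If they stay flat while aerobic EMM and anaerobic YES grow, switch to YES or buffered, supplemented yeast nitrogen base, and record the medium with the rate.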